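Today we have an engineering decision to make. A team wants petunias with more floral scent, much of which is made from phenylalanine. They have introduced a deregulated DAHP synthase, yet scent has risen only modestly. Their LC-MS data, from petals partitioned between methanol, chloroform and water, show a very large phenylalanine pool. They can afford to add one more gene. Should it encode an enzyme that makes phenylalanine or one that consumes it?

You probably want to consume it, since it seems to be piling up. But that assumes the phenylalanine was in the petal. Deregulated plants can accumulate its precursor, arogenate, and an unbuffered partition converts roughly half of that into phenylalanine. A bottleneck before phenylalanine then looks like a bottleneck after it.

So remeasure before you clone. Extract frozen petals in cold 2:1 methanol:chloroform. For each 175 µL of supernatant, add 75 µL of chloroform and 135 µL of cold 1% 2-amino-2-methyl-1-propanol at pH 10. That buffer is the decisive change. Freeze-dry the upper layer and take it up in 80% methanol with 1 mM NaOH.

Then use zwitterionic HILIC, because arogenate also produces phenylalanine ions in the instrument. At negative m/z 164.071, the peak matching your standard is phenylalanine, and the later one reports arogenate.

We cannot predict the bias in petals, so run a water aliquot alongside. If the phenylalanine excess largely disappears while arogenate rises, arogenate dehydratase becomes the candidate to test. If it persists, look downstream.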